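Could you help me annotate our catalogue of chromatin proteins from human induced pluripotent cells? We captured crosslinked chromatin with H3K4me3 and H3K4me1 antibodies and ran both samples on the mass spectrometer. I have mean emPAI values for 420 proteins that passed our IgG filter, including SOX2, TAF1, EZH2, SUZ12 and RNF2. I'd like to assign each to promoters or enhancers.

Start by flagging EZH2, SUZ12, RNF2 and all other PRC1 or PRC2 members as unreliable. Then divide each protein's H3K4me3 score by its H3K4me1 score, provisionally reading values above one as promoter and below one as enhancer.

The flags matter because recovery depends on marks throughout the occupied chromatin. Polycomb blankets the surroundings of quiet promoters, where both marks are scarce, so anticipate ratios near one and spurious enhancer assignments for PRC2. Support comes only from mouse stem cells, so examine both marks across entire SUZ12 domains in matching human ChIP-seq.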